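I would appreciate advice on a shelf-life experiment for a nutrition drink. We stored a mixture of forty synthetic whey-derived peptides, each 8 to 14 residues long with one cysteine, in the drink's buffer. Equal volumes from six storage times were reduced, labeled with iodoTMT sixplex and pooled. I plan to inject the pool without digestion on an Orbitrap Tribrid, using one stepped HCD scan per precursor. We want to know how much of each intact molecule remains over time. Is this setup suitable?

Yes, your single stepped scan suits these molecules. The concern with undigested iodoTMT samples arises when the analytes are whole proteins. They release reporters poorly at sequencing energies, so they benefit from a 25% CID scan for identification plus an 80% HCD scan for quantification. Your molecules are only 8 to 14 residues long, about the size of those in an ordinary digest. Peptides that small normally yield sequence ions and reporters in the same spectrum, and a second scan would mostly use up cycle time.

Proceed as you would for any tagged peptide mixture.

1. Desalt the pool to remove buffer components and reduce leftover reagent.
2. Load your laboratory's usual stepped HCD method for TMT peptides. Make sure that the MS2 range starts low enough to include the reporters at m/z 126 to 131.
3. Make an inclusion list of the forty labeled peptides at their likely charge states. Use your normal narrow isolation window and a gradient that separates them well.
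4. Search against the known sequences with iodoTMT on cysteine. Allow for oxidation and deamidation, so that storage products are not mistaken for their parents.
5. Extract the reporter intensities, apply the lot's isotope corrections, and discard spectra with substantial co-isolation.
6. Sum the accepted spectra for each peptide, and divide each channel by the first time point. Do not force the channel totals to be equal, because that would hide any overall loss during storage.
7. Plot the fraction remaining against time, and repeat with independently stored samples to estimate the uncertainty.

When you inspect the first injection, look for a strong starting channel for each peptide. If that channel is strong and the late ones fade, the likely explanation is loss of the peptide during storage, and there is no reason to raise the collision energy.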